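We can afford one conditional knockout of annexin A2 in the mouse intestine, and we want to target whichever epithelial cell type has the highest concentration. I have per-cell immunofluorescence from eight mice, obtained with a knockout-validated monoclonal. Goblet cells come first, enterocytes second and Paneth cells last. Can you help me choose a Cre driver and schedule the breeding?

Ordering a goblet cell driver now could commit you to the wrong cells. Knockout validation establishes specificity, but Paneth cells could still be rich in protein whose epitope is masked. The risk is poorly quantified, and checking costs far less than breeding.

First co-stain tissue from several mice with a different host's antibody against another region of annexin A2. Rank the types separately with each reagent. Start breeding if both put the same type first by a margin well beyond their disagreement. If they conflict, let mass spectrometry of sorted cells decide, rather than the brighter stain.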